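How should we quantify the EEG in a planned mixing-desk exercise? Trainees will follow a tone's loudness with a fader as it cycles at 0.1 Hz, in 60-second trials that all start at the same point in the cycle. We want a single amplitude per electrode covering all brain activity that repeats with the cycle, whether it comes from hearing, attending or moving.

Sum the baseline-corrected amplitudes at the fundamental and its harmonics. This follows from how the recording is built.

Write the EEG as x(t) = p(t) + n(t), where p repeats every 10 seconds and n is background. Averaging aligned trials preserves p while shrinking n. Being periodic, p has a Fourier series:

p(t) = a₀ + Σ aₖ cos(2πk × 0.1t + φₖ).

A sinusoid at the cycle rate occupies only k = 1. Any sharper repeating feature also occupies higher terms, so the fundamental alone would omit part of p.

Continuous rating can add harmonics, which becomes a problem when their sum is read as the slow response alone. Your target includes attention and movement, so task contributions belong in p whatever their origin.

Fourier transform the trial average to obtain amplitudes A, spaced by Δ = 1/60 Hz. Neighboring bins contain no terms of p and therefore estimate background:

bₖ = A(0.1k) − [A(0.1k − Δ) + A(0.1k + Δ)]/2.

Fix the same harmonic range for every trainee, and report Σbₖ at each electrode.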